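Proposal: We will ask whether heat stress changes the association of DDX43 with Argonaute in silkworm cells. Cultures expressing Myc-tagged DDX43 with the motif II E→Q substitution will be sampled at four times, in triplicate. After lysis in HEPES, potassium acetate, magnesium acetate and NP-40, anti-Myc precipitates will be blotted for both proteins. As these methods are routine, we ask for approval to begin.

Review: The design lets a catalytically dead protein report on the associations of the working one, presumably to make a brief encounter easier to see. Such substitutes can alter the binding being measured, and success in one member of an enzyme family does not certify the rest.

Here the precedent is Vasa, and it does not carry over. DDX43 E→Q barely hydrolyses ATP and holds RNA when ATP is supplied, but it precipitates less Argonaute than the normal protein. The time course would begin from a depressed baseline, where a real decline could be lost in background and reported as no response.

I ask for two changes before approval. The bait should be full-length wild type, with arrest attempted only at harvest, by substituting 1 mM EDTA for magnesium and adding no ATP. Keep the chelator through an hour's binding at 4°C and three washes. This may stop the turnover that releases partners, although support is limited to two helicases in one insect line.

The authors should also run a small pilot comparing EDTA, 5 mM magnesium acetate, and magnesium with ATP or AMP-PNP, because certain helicase partners bind only with nucleotide and others leave when it is added. They should normalise Argonaute to recovered bait, select the best enrichment over untagged cells, and use that buffer at every time point.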